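Dear student,

Desalting is meant to ready immune peptides for mass spectrometry. Yet the routine C18 method can yield fewer identifications than no cleanup, probably because it loses some peptides and carries along detergents that suppress ionization.

Similarly, a protease cuts blood plasma poorly while the plasma's small solutes remain, even in dilute runs, and does better after dialysis. In the plasma, and probably in the peptides too, the target's companions limit the result. Now consider your project.

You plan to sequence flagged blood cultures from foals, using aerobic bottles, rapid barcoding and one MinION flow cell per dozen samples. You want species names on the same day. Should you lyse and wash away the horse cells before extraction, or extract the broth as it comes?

Extra handling changes what accompanies the DNA, and a detector can suffer more from that than it gains from enrichment. Your lysis step resembles the desalting, and your pores the hindered protease. Depleted human cultures can kill pores, probably through carryover, so I suspect you could lose identifications too. Nor can you count on a dialysis-like rescue, because beads may not save such extracts.

Take the second route. Human cultures are already mostly microbial, leaving depletion only about a 1.6-fold gain. Extract 1–1.5 mL of untreated broth with an inhibitor-removal kit, and use 1.8× AMPure XP beads whenever A260/230 is under 2.2. Pilot a few bottles to check pore survival and whether the host share is similarly modest, then subtract horse reads computationally.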